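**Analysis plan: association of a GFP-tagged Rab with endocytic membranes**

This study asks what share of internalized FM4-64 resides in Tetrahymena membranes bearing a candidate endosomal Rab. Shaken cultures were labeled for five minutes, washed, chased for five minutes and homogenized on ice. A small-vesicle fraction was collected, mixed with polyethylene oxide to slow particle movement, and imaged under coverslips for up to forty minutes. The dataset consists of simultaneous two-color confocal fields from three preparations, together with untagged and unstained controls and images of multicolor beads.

**Rationale for inclusion**

All technically adequate fields will be analyzed. Polyethylene oxide and long mounting times are a concern when intact Tetrahymena are imaged alive, because the cells can build up FM4-64 in apparent multivesicular phagosomes. Quantification must then be limited to cells showing few or none in the dye channel. In this study, the cells were broken open before they met the polymer or the coverslip. No living cell was present on the slide to produce those structures, so conventional analysis applies without a morphological screen.

**Procedure**

1. Fields will be omitted only for poor focus, motion blur, air bubbles or detector saturation. Each omission will be listed with its reason.

2. The bead images will be used to register the channels, and background will be estimated from particle-free regions and subtracted.

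3. Untagged material will establish how much green signal occurs without GFP. Unstained material will establish how much red signal occurs without dye. Any spillover will be corrected before segmentation.

4. Each channel will receive its own threshold to isolate bright particles. The rule will be settled before any overlap is computed.

5. The primary outcome will be the summed FM4-64 intensity in pixels above both thresholds, divided by the summed FM4-64 intensity in all pixels above the dye threshold. The equivalent GFP fraction will be the secondary outcome.

6. Chance coincidence will be estimated by rotating one channel through 90 degrees and recalculating both outcomes. This matters most in crowded fields, where unrelated vesicles can lie too close to resolve.

7. Fields will be averaged within preparations, and all three preparation values will be presented beside their chance estimates.

**Interpretation**

Conclusions will refer to the recovered vesicle fraction. Some compartments are lost during fractionation, and some Rab may leave the membranes, so the values need not equal those in whole cells.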